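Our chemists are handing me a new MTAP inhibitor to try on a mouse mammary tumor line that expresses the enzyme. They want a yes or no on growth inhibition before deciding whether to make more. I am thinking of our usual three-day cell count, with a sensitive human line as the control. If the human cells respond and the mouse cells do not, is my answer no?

That result would leave my question open, since the control cannot tell me how long the mouse cells need. With the inhibitor MTDIA plus methylthioadenosine (MTA), human prostate cancer lines seem resistant at four to six days but respond to nanomolar doses by day 12. That timing is untested for my compound and cells, so I should allow for a similar lag. I will run the dose series for 12 days with 20 µM MTA, refreshing every 48 hours and counting and replating every four days, and give the chemists my answer from the final comparison with MTA-only wells.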